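Radiolabel profiling is supposed to reveal which metabolites of a drug circulate. I've been reading how a delicate one can disappear during a long plasma workup, probably decaying into another that retains the label. Recovery stays high and the profile looks ordinary. So a tidy result can conceal a conversion.

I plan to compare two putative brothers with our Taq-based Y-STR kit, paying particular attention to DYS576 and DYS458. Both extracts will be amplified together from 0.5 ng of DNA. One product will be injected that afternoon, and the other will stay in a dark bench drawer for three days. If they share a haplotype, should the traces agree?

Only one tube gets extra time with its reactants, so only that one can drift towards a later product. The drawer is my long workup, and the dye, like the radiolabel, would stay on the altered molecule. I might see a sharp peak and record a false difference.

If our kit is susceptible, I expect some delayed alleles to run one base long. Taq probably keeps working after A-tailing, adding a second untemplated base, and three warm days can erase the original peak. A refrigerator only slows this, while a longer final extension encourages it. I'll inject both promptly if possible. Otherwise the second gets three volumes of formamide straight after cycling, because adding it just before injection cannot remove a base.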